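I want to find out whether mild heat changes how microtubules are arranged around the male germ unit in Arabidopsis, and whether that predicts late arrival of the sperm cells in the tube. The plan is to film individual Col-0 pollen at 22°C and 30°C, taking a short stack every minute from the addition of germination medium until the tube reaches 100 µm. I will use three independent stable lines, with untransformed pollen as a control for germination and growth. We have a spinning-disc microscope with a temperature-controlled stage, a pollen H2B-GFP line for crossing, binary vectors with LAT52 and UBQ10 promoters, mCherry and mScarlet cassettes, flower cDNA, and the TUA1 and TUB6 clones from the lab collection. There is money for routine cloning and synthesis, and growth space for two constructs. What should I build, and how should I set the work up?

The obvious build is a red tubulin to pair with H2B-GFP, but contrast worries me. Tagged subunits must compete with pollen's own tubulin for a limited amount of polymer, and whatever stays unassembled will glow around the male germ unit, deep in the grain. More expression would brighten haze and filaments together, so spending both slots on TUA1 and TUB6 risks the same failure twice. A microtubule-binding domain should favour polymer, although too much could bundle microtubules and protect them from the very heat effect I want to measure. I can't be sure which will work better.

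LAT52 should label the vegetative cytoplasm surrounding the unit, so its lack of useful sperm expression is no obstacle. UBQ10 is probably gentler in pollen, which suits the binding domain. Three lines and untransformed pollen should reveal insertion effects and gross toxicity, and the H2B-GFP parent gives me normal sperm timing.

I also have only so much light to spend. Germination can take an hour or more, so late grains will have received many more stacks before their tubes emerge. If heat shifts that lag, bleaching or damage could pass for a link between sparse microtubules and late sperm.

I'll build UBQ10::mScarlet fused to a synthesised MAP4 microtubule-binding domain, with LAT52::mScarlet-TUA1 as the second construct, and cross both to H2B-GFP. I'll keep the three dimmest binding-domain lines that show clear filaments and parental sperm timing at both temperatures, falling back on TUA1 if none qualify. Before the main filming, I'll lower the exposure until filmed pollen matches neighbours imaged only at the end in tube length, sperm position and filament appearance. Then I'll film each plant's pollen at 22°C and 30°C as planned, timing sperm entry from tube emergence and asking whether the earlier arrangement predicts it within each temperature.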